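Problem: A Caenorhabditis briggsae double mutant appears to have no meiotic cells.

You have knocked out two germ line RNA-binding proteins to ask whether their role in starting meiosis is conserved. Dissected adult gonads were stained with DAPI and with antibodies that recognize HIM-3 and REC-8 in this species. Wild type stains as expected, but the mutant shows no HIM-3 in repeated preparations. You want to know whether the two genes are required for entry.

Possible cause: The mutations may have removed the signal without preventing entry. This happens in C. elegans gld-1 gls-1, whose germ cells begin meiosis with no detectable HIM-3. The evidence is limited to one allele combination and the mechanism is unknown, so test the possibility in your species.

What to do:

1. Look along each gonad for a sharp fall in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei.

2. Stain a new batch for an independent meiotic marker, together with REC-8 and DAPI. Phosphorylated SUN-1 serves in C. elegans, but first verify that your phospho-specific antibody labels early meiotic nuclei in wild-type C. briggsae.

3. Score entry when nuclei beyond the REC-8 boundary show envelope phospho-SUN-1, even without HIM-3. Disregard isolated stained nuclei, which may be mitotic.

4. Score a block only when nucleoplasmic REC-8 persists throughout, with neither crescents nor meiotic staining.

Repeating the HIM-3 stain with antibody and penetration controls cannot resolve this, because neither control shows that the mutant still makes the protein.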